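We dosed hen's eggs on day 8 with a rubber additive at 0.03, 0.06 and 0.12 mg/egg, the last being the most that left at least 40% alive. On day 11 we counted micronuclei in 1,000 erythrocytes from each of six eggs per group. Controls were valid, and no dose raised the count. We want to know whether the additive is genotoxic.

Let T be the highest tolerated dose and M the lowest that detectably induces micronuclei. Only survivors are scored, so detection requires T ≥ M. With T below 1 mg/egg, flat counts may simply mean T < M.

We therefore need to raise T. Dosing once on day 9 can multiply it by roughly two to ten, although evidence covers few compounds. Unchanged doses would forfeit that gain, so remeasure T on day 9, searching beyond 10 × 0.12 = 1.2 mg/egg if soluble. Test at least three doses up to it, with both controls and day-11 sampling, before concluding.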